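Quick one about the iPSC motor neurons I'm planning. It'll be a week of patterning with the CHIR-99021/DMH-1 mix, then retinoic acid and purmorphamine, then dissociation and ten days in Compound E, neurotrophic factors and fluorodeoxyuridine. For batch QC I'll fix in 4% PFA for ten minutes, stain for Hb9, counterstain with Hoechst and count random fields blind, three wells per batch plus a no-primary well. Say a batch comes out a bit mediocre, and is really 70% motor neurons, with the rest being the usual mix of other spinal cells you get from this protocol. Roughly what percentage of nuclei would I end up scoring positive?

Your score depends on how many of the other cells stain and how many real motor neurons don't. On the first point, Hb9 does mark a small population of spinal interneurons. In 1,000 cells you would have 700 motor neurons and 300 others, so inflating the score by ten points would require a third of those others to be Hb9-positive. The usual contaminants are other ventral interneurons, such as V2 and V3 types, plus residual progenitors and some glia, and these are mostly Hb9-negative. If roughly 2–10% of them stained, you would gain 6–30 cells, or about one to three points.

Pulling the other way, Hb9 declines as some motor neurons mature and is weaker in certain subtypes. That matters in cultures aged for weeks, but after ten days in Compound E these are young postmitotic neurons, at a stage when Hb9 is still a useful marker. Missing roughly 5–15% of them as dim would cost about four to ten points. Ten minutes in 4% PFA is suitable for this nuclear antigen, given normal permeabilisation.

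Fluorodeoxyuridine kills dividing cells, and their remains could pad the Hoechst count. Fifty dead nuclei counted alongside 1,000 live ones would take 70% down to about 67%. Many will wash away, and the remainder are recognisably small, bright or fragmented, so this stays minor if you count intact nuclei only.

I would expect you to score about 65–70%, with anything from roughly 60% to the low 70s being unsurprising. The errors are small and partly offset each other, with a slight undercount more likely than an overcount. Your QC should correctly show this as a mediocre batch, clearly below one that is 90% motor neurons.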